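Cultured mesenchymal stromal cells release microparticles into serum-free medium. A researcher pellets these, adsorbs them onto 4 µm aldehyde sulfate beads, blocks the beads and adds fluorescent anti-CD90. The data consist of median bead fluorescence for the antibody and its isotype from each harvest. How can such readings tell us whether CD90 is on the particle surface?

Most people would begin by subtracting the isotype. To see what that leaves, write the test reading as

T = A + L + N + S,

where A is autofluorescence, L is antibody bound to latex, N is antibody stuck nonspecifically to particles, and S is binding to CD90. The isotype has its own stickiness, so it reads A + L′ + N′. Subtraction leaves S + (L − L′) + (N − N′), which can be positive when S is zero. Empty beads cannot fix this, since they contain no N.

We therefore need particles that reproduce N without S. Harvest them identically from confirmed CD90-negative cells, preferably several types, and match particle amount, clone, fluorochrome and antibody concentration. Their reading is C ≈ A + L + N, giving

S ≈ T − C.

Because stickiness varies, report detection only when this difference consistently exceeds the spread among negative preparations.

Check L separately by staining blocked, particle-free beads, as blocking is not reliable in every lab. If it remains high, try staining and washing before coupling. N can survive either order, so always measure C.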